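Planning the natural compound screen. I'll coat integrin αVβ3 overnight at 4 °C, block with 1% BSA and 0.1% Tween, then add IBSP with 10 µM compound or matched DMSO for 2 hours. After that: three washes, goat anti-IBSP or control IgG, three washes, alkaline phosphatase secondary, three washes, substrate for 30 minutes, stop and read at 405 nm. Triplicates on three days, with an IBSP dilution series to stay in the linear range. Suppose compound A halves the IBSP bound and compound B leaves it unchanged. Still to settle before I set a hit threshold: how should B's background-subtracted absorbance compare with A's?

In this assay, the immobilised integrin captures IBSP, the antibodies label whatever IBSP remains, and alkaline phosphatase generates colour in proportion to that amount. Within the linear range, background-subtracted absorbance therefore tracks bound IBSP.

A compound that inhibited the phosphatase could in principle mimic a binding inhibitor, but it would have to reach the enzyme. Here the compounds are present only during IBSP binding. Six washes and the primary antibody incubation come before the conjugate is added, and three more washes precede the substrate. Even if each wash left as much as a tenth of the liquid behind, 10 µM would fall to roughly 10 pM before the enzyme arrived, which is far too little to matter.

B should therefore give about twice A's background-subtracted absorbance, with B at roughly 100% of the DMSO control and A at roughly 50%. I'll normalise to each plate's DMSO wells and set the hit threshold from their scatter across the three days, for example three standard deviations below the mean.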